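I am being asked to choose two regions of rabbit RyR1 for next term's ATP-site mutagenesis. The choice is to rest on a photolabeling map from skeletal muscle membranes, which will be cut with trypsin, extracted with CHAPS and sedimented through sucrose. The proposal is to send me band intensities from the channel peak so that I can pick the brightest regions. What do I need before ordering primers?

My shortlist depends on whether those intensities represent the whole digest, and in this preparation they will not. Most of the heavily labeled C-terminal 70 kDa stays above the peak, while the remaining channel sediments as though intact. Partly overlapping fragments in the peak could make that region look modestly labeled, and I might drop a strong candidate.

So I must speak up before anything is discarded. I need unspun solubilized digest, every fraction and the pellet, from labelings with and without excess ATP. I will compare the same proportion of input, peak, pooled leftovers and pellet on one gel, then track depleted competable bands to their fractions.

I also need N-terminal sequences. The calcium pump has competable label and sits alongside the detached piece, and I cannot design channel mutants around another protein's signal.

For each verified fragment, I will take label over stain where it sediments and subtract that ratio in the competitor sample, giving specific labeling per unit protein. I will order primers once I can choose from that complete map, with the C-terminal region fairly counted.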